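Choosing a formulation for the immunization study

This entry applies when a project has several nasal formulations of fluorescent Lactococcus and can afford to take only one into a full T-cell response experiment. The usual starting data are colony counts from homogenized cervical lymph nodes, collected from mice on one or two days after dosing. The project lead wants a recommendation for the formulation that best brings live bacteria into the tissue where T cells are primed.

Establish where the bacteria are before ranking the candidates. Organisms held in the capsule and attached lymphatics can give hundreds of colonies, even a thousand, with almost none inside. Trimming and washing are unlikely to clear them.

1. Assign separate mice or matched nodes to culture and histology, because one specimen cannot serve both. Keep the capsule and neighboring tissue on histology specimens so that peripheral bacteria can be seen.
2. Preserve the architecture with 24 hours in 4% paraformaldehyde and 24 hours in 30% sucrose, both at 4°C. Embed, freeze and cut 10 µm longitudinal sections at several depths.
3. Use the existing counts to plan sampling. Imaging a fraction f of a node holding N bacteria gives about N × f sightings. The chance of none is exp(−N × f), or higher with clustering, so sparse nodes may need complete sectioning.
4. Mark B-cell zones with B220, T-cell zones with CD3 and nuclei with DAPI, avoiding the reporter's color.
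5. Tile whole sections, edges included, at about 40×. Score every intact bacterium as surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Report each mouse's counts and the fraction in the last two compartments. This step matters most, because it separates entry from drainage.
6. Examine tissue from mice given nonfluorescent bacteria to identify background, and grow colonies without selection to detect reporter loss. Antibacterial antibody can confirm identity, but it also labels debris.
7. Favor a formulation with both positive cultures and intact bacteria in lymphoid tissue, particularly the T-cell zone. Culture remains necessary because fluorescence does not prove viability. If all candidates stay peripheral, report that none has demonstrated entry.

The recommendation holds only for the days sampled. Evidence on the size of the peripheral contribution is thin, so use your paired counts and images to judge it for Lactococcus.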